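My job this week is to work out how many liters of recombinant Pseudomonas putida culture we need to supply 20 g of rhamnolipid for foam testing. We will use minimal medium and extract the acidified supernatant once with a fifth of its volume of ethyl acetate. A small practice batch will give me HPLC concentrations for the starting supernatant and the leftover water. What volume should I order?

Those two readings would make me order too little. The water will be nearly emptied, yet a third to three quarters of the product will miss the clear solvent.

I will run the practice batch at pH 3, which gives less material at the boundary but still loses product, and save that material. Recovery is the clear solvent's HPLC concentration times its measured volume, divided by the starting mass. I will order enough culture to give a supernatant volume in liters of at least 20 g ÷ (titer in g/L × that recovery fraction).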